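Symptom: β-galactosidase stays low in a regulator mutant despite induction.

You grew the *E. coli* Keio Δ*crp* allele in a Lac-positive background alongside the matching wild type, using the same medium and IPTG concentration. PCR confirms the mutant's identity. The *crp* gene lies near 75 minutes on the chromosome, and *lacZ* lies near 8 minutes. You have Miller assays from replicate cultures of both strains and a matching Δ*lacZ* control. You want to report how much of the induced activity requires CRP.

Most people would first compare the mutant with the wild type and attribute the drop to the missing regulator. Here, that is the right approach.

The comparison fails when a library deletion extends into the gene being assayed or its control region. The Keio Δ*yqhC* strain, for instance, also lacks the start of the adjacent target *yqhD*, so it would lose that enzyme whether or not regulation existed. With such neighbors, you map the removed DNA from the construction primers and rebuild the deletion if it reaches the target or its promoter.

Your two genes are more than a million base pairs apart, and the genes flanking *crp* are not part of the lactose system. A slightly misplaced endpoint cannot touch *lacZ*. Use the strains you have.

1. Confirm that the cultures were harvested at similar densities. A *crp* mutant grows more slowly, so equal incubation times may not give equal growth phases.

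2. Use readings from the linear range of the assay, normalized for reaction time, culture volume and cell density.

3. Average the independent cultures of each strain, taking the Δ*lacZ* value as background.

4. Calculate the dependent fraction as (wild type − Δ*crp*) / (wild type − Δ*lacZ*). This assumes that background activity is the same in all three strains.

5. Report the fraction with its uncertainty, along with the medium and inducer concentration.

A value near one means that nearly all the induced LacZ activity requires CRP under those conditions. This fits the known biology, since IPTG relieves repression but the promoter still needs CRP for strong transcription. The low reading is the expected effect of losing the activator, and you can report it as such.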